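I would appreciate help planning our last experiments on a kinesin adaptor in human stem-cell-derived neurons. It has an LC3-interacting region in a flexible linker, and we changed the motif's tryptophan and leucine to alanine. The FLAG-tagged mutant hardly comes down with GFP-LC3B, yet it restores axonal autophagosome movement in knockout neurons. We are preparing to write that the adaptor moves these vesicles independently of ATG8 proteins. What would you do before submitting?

Test your mutant against all six ATG8 paralogs, side by side with a new construct lacking the motif and its C-terminal flank. Your present mutant might still grip autophagosomes through a GABARAP, for example, which would explain the rescue without any ATG8 independence.

For the new construct, remove ten residues beginning just before the tryptophan. Adjust the ends using conservation and a structural model, leaving targeting signals intact. That span comes from experience with a single protein, so your blots must establish whether it works here.

Run pull-downs with GFP alone and GFP fusions of LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2, using p62 recovery to verify the baits. Calculate eluted FLAG divided by input FLAG and by captured GFP, relative to wild type. You want a large, repeatable drop for every normal partner, with unchanged expression, distribution and stability.

Then repeat the transport assay with both mutants. If only the deletion loses all binding and fails to rescue, check that it still binds kinesin, and deplete individual paralogs to confirm dependence. If your original mutant loses every interaction and still rescues, your interpretation is much stronger.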